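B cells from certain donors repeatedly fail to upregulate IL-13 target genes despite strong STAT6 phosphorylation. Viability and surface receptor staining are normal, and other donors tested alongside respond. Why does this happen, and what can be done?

A good fit is that those donors express more IL-13Rα1-LOR1a, a receptor isoform with a shortened cytoplasmic tail. It stains normally and supports STAT6 phosphorylation, but induces many targets weakly and antagonizes the full-length receptor. How often it explains poor responses is uncertain, so measure both transcripts by isoform-specific RT-qPCR, looking for a higher truncated to full-length ratio than in responders. Use the same RNA as for your targets, since the ratio shifts in culture. Either way, judge responsiveness by downstream induction, keeping pSTAT6 secondary.

Those donors may also have a different mix of B cells. Naive cells generally induce targets such as CD23 more strongly than memory cells, so a memory-rich sample can phosphorylate STAT6 well yet respond weakly in bulk. The quickest test is to stain CD19, IgD, CD27 and CD23 after 24 to 48 hours with and without IL-13. If their naive cells respond normally, compare purified naive cells from then on.

Next, the genes may already be on. Recent cytokine exposure in vivo can raise the baseline and shrink the fold change. Compare untreated expression across donors in your existing data, and if it is high, rest the cells overnight before stimulating.

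The signal may also start well but end too soon, for example through SOCS1 feedback. Measure pSTAT6 at 15 minutes and at 1, 4 and 24 hours, with RNA at 4 and 24 hours. If it fades early, replenish the cytokine. Rescue suggests depletion, whereas no rescue favors feedback.

Finally, transcription may be restrained downstream. Interferons and BCL6 can both oppose STAT6 targets, so check IFIT1 and CXCL10 for an interferon signature, and review infections and medication. Purifying the B cells or redrawing a few weeks later may restore the response.

For the next run, I'd take purified naive cells from two poor responders and two good ones, and compare medium, IL-13 at 50 ng/mL and IL-4 at 20 ng/mL. Read FCER2, IL4R and both isoforms, adding CD40 stimulation with its own control for CCL17 or germline epsilon, which IL-13 alone may not induce. Rescue by IL-4, which can bypass IL-13Rα1, points to insufficient IL-13 signaling and gives you a practical alternative. If both fail despite sustained pSTAT6, check nuclear entry by imaging, then STAT6 binding or chromatin accessibility at the targets. I'd leave genetic testing until last.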